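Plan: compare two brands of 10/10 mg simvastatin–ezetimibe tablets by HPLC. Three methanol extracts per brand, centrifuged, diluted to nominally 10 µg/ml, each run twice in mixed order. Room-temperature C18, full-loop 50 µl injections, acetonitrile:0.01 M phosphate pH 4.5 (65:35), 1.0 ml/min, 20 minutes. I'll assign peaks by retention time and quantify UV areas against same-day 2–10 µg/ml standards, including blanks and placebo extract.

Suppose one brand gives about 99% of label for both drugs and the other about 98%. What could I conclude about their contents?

Each drug molecule must leave the tablet, survive the wait in solution and reach the detector unchanged. Both compounds dissolve readily in methanol at these levels, so properly extracted powder should leave little in the pellet. Recoveries near label for both drugs support this.

Simvastatin is the more vulnerable during the wait, because its lactone can open to the hydroxy acid or methyl ester. Twelve sample injections take four hours, with standards and blanks adding a few more. Ring opening is slow without appreciable acid or base, however, and the brief passage through a pH 4.5 mobile phase is close to the lactone's most stable conditions. Same-day standards age similarly, and mixed order spreads any loss across brands. Several percent would have to disappear to alter the conclusion, which is unlikely.

At the column, ezetimibe elutes early and the more hydrophobic simvastatin considerably later. Could something else be counted under either peak? Blanks and placebo check the solvent and excipients, while degradants in sound tablets should be far too scarce to disguise a real shortfall. The samples also fall just within the calibrated range.

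Both brands can therefore be concluded to contain essentially their labelled amounts, about 9.9 mg and 9.8 mg of each drug per tablet, comfortably within typical assay limits. The one-point gap is comparable to ordinary preparation and assay variation, roughly 1–2%, and does not establish a real difference. This applies to the mean content of the sampled batches, without establishing dissolution or bioequivalence.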